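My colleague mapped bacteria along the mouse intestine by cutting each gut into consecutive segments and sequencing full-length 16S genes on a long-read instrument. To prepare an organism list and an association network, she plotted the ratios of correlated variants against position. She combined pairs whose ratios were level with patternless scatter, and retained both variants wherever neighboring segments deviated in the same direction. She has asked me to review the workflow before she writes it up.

The decisions to combine or retain need to be remade using genomes. Two species living in the same mucus layer may keep a level ratio along the gut. Two copies within a genome may show a wandering ratio if strains with different copy proportions occupy different stretches. Longer reads remove neither possibility. A wrong merge erases an organism and a network link, and a wrong split creates one of each.

I recommend the following revision.

1. Treat strong correlations within each mouse as a shortlist. Examine raw counts as well as proportions, since depth and normalization can each produce correlation.
2. Assign both sequences using a curated reference, preferably one for the mouse gut, and compute their percent identity.
3. Run both through BLAST against whole genomes of the two assigned taxa and their near relatives, saving each variant's best full-length hit per genome. This step matters most, and a database with one 16S entry per species cannot substitute for it.
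4. Combine a tightly covarying pair when one genome holds exact matches at different loci. If the ratio wanders, mention that multiple strains may be present.
5. Retain both variants when each fits a different taxon well and the other's genomes badly, even if the plot is perfectly level. The yardstick is divergence among copies in those genomes, typically about 1% or less. Describe the link as either interaction or shared habitat.
6. Mark similar variants that no genome unites as unresolved, and give both totals. Draft assemblies often collapse rRNA copies, and her strains may never have been sequenced.

She should then compare each merged pair's read ratio with its genomic copy ratio and look for segments where one member is plentiful alone. Merges in poorly sequenced groups remain provisional. This procedure has had little validation, and a reference only shows that sharing a cell is possible, so any pivotal pair deserves sequenced isolates from her own mice.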